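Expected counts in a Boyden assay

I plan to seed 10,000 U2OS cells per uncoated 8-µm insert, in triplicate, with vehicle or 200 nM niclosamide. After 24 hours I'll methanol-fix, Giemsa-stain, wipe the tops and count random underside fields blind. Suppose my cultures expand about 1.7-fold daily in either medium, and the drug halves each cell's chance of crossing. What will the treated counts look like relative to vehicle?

If these counts misled me despite clean staining and blind scoring, I would first suspect that niclosamide had left fewer living cells, since wiping the tops erases the evidence. As a mitochondrial uncoupler it can slow growth, but mimicking a halving would require roughly half as many available cells. Here both cultures expand 1.7-fold, so that explanation fails. Division before or after crossing multiplies both counts by about the same factor.

I would next suspect a ceiling, with vehicle cells filling the underside or exhausting the supply above while treated cells catch up. Assuming a 24-well insert of about 0.3 cm², I have at most roughly 17,000 cells and some 30,000 pores. Only a fraction of the cells will cross, so serious crowding is unlikely. Depletion would compress the difference if the drug halved an hourly rate and most control cells crossed, but I take the halved chance to apply over the assay itself.

I therefore expect treated counts to be about half the vehicle counts, for example 50 cells per field against 100. Growth raises both numbers without appreciably changing their ratio, and the reduction reflects migration through the uncoated membrane.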